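It is easy to take a bottom-ranked transcript for a badly assembled one. However, scoring programs judge each reconstructed RNA sequence by the sequencing reads assigned to it, and a flawless sequence can lose its reads to a longer one containing the same stretch.

Enzyme assays offer a physical counterpart. Certain fungicides and the electron carrier quinone bind the same site on succinate dehydrogenase, so adding quinone to run the assay makes the fungicide seem less potent. Whether reads or sites are being divided, the measurement reflects the competition as well as the thing measured.

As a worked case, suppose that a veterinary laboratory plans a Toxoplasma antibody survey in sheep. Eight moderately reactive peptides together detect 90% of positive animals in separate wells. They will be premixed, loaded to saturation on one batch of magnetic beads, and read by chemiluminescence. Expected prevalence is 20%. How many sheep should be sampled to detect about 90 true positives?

The obvious calculation, 90/(0.20 × 0.90) = 500, borrows a figure obtained without competitors for a setting full of them, where each usually achieves less. Bead surface is allocated like the reads, and each peptide excludes others as quinone excludes fungicide. If sensitivity fell to 70%, those 500 sheep would yield only about 70 true positives, and roughly 640 would be needed.

In ELISA wells, mixed peptides typically give less signal than a serum's best peptide alone, even when antigen is plentiful. The probable reason is that antibodies seldom reach two identical copies at once. Strong peptides lose little sensitivity, but moderate ones may lose twenty points or more. Laboratories differ over small mixtures, and for sheep sera on beads the loss is only a suspicion.

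Before fixing the sample size, therefore, test the same positive sera, including weak ones, on mixed beads, on single-peptide beads and in the original wells. Set the mixture's own cutoff from negative sheep at matched specificity. Then use its measured sensitivity, s, and sample 90/(0.20 × s) animals.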